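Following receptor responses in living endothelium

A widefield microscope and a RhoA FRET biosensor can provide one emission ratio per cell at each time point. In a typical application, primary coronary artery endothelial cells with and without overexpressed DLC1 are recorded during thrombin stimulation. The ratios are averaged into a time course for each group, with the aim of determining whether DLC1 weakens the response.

Restrict the measurement to the basal membrane, using total internal reflection fluorescence (TIRF) imaging of dT-2xrGBD in place of the cell-wide ratio. This probe accumulates wherever endogenous Rho is active, and TIRF excites only the molecules close to the coverslip.

The change matters because DLC1 can nearly eliminate the basal response while overall RhoA activation persists. A ratio averaged over the cell blends affected and unaffected regions, so overlapping FRET curves would not exclude inhibition. Such dilution is likely for FRET but has not been tested directly. Recording sister cultures both ways will show whether it occurs.

Prepare cells with GFP, GFP-DLC1 and a catalytically inactive version. Holding focus and illumination angle constant, collect frames at 10-second intervals through a 3-minute baseline and 12 minutes of thrombin. Calculate F(t)/F0, the background-subtracted footprint mean relative to its baseline average, and follow the footprint as the cell contracts. Evaluate the response near 2 minutes in at least three independent experiments. Catalytic inhibition appears as recruitment in both controls that is lost with wild-type DLC1.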